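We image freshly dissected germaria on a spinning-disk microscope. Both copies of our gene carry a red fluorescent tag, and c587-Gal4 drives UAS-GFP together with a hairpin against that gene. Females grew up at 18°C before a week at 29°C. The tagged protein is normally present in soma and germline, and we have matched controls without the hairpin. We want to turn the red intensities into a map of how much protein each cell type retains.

The usual first attempt is to divide red intensity inside the green mask by red intensity in nearby nongreen cells, such as cap cells. Following each signal back to its source shows why this fails.

Let a be a cell's Gal4 activity. In a simple model, GFP becomes visible above a threshold g, while silencing becomes appreciable above a threshold r. Nothing makes these equal. For an efficient hairpin, cells with r < a < g lose protein without turning green. Protein also reflects history, and c587 is active in most larval somatic precursors. Either route could explain why c587 depletes cap cells even in flies reared at 18°C.

Now write red intensity as I = B + kPf, where B is background, k is detection efficiency, P is that cell type's normal abundance, and f is the fraction remaining. After background subtraction, the escort-to-cap ratio contains two different values of P and two unknown values of f. Comparing one cell type across genotypes at identical settings cancels k and P:

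f = (I in knockdown − B) / (I in control − B).

The procedure follows.

1. Predict depletion in escort, early follicle and cap cells, with germ cells spared. Treat terminal filament retention as unverified.
2. Outline cells by anatomy, ignoring green. Confirm identities and protein loss in fixed, stained siblings carrying PZ1444, kept on the same schedule.
3. Calculate f for each type. Check that k is comparable using germ cells, never cap cells.
4. Repeat with independent hairpins and examine unshifted females. Gal80ts can restrict early silencing but permits weak adult activity after warming.
5. Assign phenotypes to all depleted types until another validated driver or cell-specific rescue distinguishes them.

The model supplies no numerical value for cap cells. Evidence is qualitative and does not prove adult driver activity there. Weak hairpins or stable proteins may leave f near one, so measure it.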